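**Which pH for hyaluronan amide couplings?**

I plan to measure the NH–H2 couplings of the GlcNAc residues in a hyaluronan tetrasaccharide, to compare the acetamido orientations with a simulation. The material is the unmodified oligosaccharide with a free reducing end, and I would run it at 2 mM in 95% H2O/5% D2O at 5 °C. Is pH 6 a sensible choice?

Yes, pH 6 suits your sample.

There is a closely related compound for which the answer differs. When the tetrasaccharide is reductively aminated with 2-aminobenzoic acid, it gains an aniline NH and its terminal GlcNAc becomes an open chain. Restraints involving both that NH and the open-chain amide are best collected at pH 9.4 and 5 °C, even though you would expect the amide to have disappeared.

Your sugar is unmodified, so it has neither the aniline NH nor the ring-opened linker. You are observing ordinary acetamido protons, whose exchange with water speeds up in alkali. A free reducing end can also epimerize or degrade in base, so raising the pH would put the material itself at risk.

Adjust the solution to pH 6, let it equilibrate at 5 °C, and record a well-digitized 1D proton spectrum with water suppression that avoids presaturation. Assign the α and β forms of the reducing-end GlcNAc separately, and take each coupling from the splitting of its amide doublet.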